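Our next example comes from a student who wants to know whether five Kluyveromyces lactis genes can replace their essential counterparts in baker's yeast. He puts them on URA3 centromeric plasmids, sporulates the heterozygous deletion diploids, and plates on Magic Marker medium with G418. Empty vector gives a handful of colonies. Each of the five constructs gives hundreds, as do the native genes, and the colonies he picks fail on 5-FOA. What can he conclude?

He can conclude that all five complement. You will remember that these plates sometimes hide real rescue, which is why we dissect tetrads before rejecting a construct that resembles empty vector. But he has no such construct. Every gene gave a clear excess of colonies, and failure on 5-FOA shows that those cells need their plasmid. He should therefore report five positives, scored by plating. Labs have had mixed experiences with this assay, and its false-positive rate is poorly known, so check your own vector background and plasmid dependence just as he did.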